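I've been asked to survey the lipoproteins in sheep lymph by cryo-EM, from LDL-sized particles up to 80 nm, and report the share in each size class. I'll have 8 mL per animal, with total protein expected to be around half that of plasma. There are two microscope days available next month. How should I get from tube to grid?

Half of plasma's protein is still a lot, and I'm proposing to compare small and large objects through it. An image has no way to separate a particle from whatever floats above or beneath it. The overlap goes as concentration times footprint times thickness, and the resulting texture swallows small particles sooner than big ones.

In undiluted plasma and 100 nm ice, that means about fourteen albumins on each LDL, so I might have around seven. I don't know how much that hides in lymph, but any such loss would exaggerate the share of large particles.

What is known for human plasma limits my choices. A 100 kDa retentate stays protein-rich despite washing: VLDL and scattered small vesicles can be identified, while LDL remains a guess. The 35 nm size exclusion column fixes the background but strips out much of the LDL, so it would distort my shares too.

I'll use the column only for the larger particles, and pilot density ultracentrifugation for the small ones. On day one I'll test for masking with equal amounts of purified LDL in buffer and in washed lymph retentate. I'll report sizes for each preparation separately, without merging their counts into shares.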